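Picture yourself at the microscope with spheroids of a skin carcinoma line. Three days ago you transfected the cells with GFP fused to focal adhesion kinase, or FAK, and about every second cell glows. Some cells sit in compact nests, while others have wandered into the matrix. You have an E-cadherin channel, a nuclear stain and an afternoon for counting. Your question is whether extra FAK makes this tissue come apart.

Most of us would compare the glowing cells with those beside them. With FAK, however, detachment and weakened E-cadherin can show up mainly in cells that do not glow. Use those as your reference, and you could conclude that FAK holds the tissue together when transfection actually loosened it. You would have the direction wrong.

So grow a second set of spheroids with GFP alone, equally large and equally well transfected. Call the fraction of cells that detach D, and write down three subtractions. First comes D for all test cells minus D for all control cells, which answers your question. Then take test negatives minus control negatives, and test positives minus control positives. These tell you who responded. Do this for every independent transfection, and treat E-cadherin likewise, comparing edges with edges and interiors with interiors at fixed microscope settings.

The evidence that FAK acts on neighbors is largely qualitative, and the mechanism is unknown. A dark cell might once have been green. To settle that, mix marked, never-transfected cells into both sets and count their escapes.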